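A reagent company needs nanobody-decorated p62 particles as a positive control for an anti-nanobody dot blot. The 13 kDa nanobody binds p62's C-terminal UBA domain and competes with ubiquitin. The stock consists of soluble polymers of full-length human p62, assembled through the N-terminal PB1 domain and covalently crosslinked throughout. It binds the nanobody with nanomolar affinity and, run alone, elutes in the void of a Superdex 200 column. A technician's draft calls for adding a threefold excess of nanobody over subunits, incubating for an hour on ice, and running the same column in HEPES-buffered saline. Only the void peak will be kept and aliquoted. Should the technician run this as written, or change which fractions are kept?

What I need in the tube is nanobody attached to p62 particles, with the excess removed. The polymer already runs in the void, and decorating it can only make it larger. Free nanobody, at 13 kDa, runs far into the included volume of a Superdex 200, so even a threefold excess should be well separated.

Could binding shift the p62 somewhere else? The nanobody grips the UBA domain, while the polymer is held together by PB1 at the opposite end. Even if binding loosened the assembly indirectly, the subunits are covalently crosslinked throughout, so I see no route to small complexes eluting later. Crosslinking could have damaged the epitope, but this very stock binds with nanomolar affinity. Competition with ubiquitin is irrelevant when none is being added, and a nanobody with a single binding site should not bridge particles into a precipitate.

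Bare and decorated polymers would give much the same void peak, so the trace alone will not prove decoration. I therefore have to ask whether the nanobody could be lost between mixing and collection. At ordinary preparative concentrations, an hour on ice with excess nanobody should fill most accessible sites, and HEPES-buffered saline does nothing to oppose binding. Some will dissociate on the column, but it is travelling among a high concentration of UBA domains and can readily rebind. A dot blot control also needs only a clear signal, which partial occupancy will provide. Anything that dissociates after aliquoting stays in the tube and is still spotted.

The opposite error would be nanobody reaching the void without p62. That requires large aggregates, and nanobodies are generally very soluble under such mild conditions. Keeping later fractions would mainly dilute the product and eventually bring back the free nanobody that the column is there to remove.

The technician should run the draft as written, keeping and aliquoting only the void peak. I am confident that it will contain the nanobody-decorated particles and serve as the positive control.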